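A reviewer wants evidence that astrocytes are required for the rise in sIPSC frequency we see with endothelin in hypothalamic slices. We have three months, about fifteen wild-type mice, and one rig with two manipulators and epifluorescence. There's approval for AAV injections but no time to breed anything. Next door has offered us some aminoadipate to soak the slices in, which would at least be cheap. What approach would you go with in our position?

I'd load the astrocyte network with BAPTA through one pipette while recording sIPSCs with the other. Skip the aminoadipate, since a lost response could simply reflect a damaged slice.

1. Inject about twelve mice now with AAV5-GfaABC1D-tdTomato, roughly 200 to 300 nl per side, because SR101 labelling can be unreliable outside cortex and hippocampus. Practise on the other three during the three weeks of expression.

2. Patch an astrocyte within about 50 µm of your neuron, using an osmotically balanced internal with 40 mM BAPTA and Alexa 488. Allow 20 to 30 minutes and confirm dye spread. Approach with minimal pressure, as leaking BAPTA can suppress transmission.

3. Interleave BAPTA-free controls, applying endothelin once per slice because it washes out poorly. Aim for eight to ten recordings per condition across at least five mice, plus a few with the BAPTA pipette left extracellular.

4. Use spare slices to test 1 µM BQ-788, since astrocytes are rich in ETB receptors, though this is only supporting evidence.

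If dual patching is unfamiliar or the presynaptic neurons are distant, inject astrocytic CalEx instead, with six mice against six reporter controls. It covers more tissue, but you'll need to verify calcium suppression. Either way, word your conclusion as a requirement for astrocytic calcium signalling.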